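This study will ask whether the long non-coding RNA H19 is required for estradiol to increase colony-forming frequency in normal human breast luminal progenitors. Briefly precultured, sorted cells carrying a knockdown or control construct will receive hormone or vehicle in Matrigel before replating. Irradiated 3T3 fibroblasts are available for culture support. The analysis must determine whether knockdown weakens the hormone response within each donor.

The primary analysis will use gels containing 50,000 progenitors per well and no fibroblasts. Feeders elevate colony-forming frequency without hormone and leave only a small estradiol increment, making its loss hard to detect. Dense cultures without them offer a response of about twofold against which to judge knockdown.

After seven days of growth, gels will receive 10 nM estradiol or ethanol for seven days in phenol red-free SF7. All arms will enter identical colony assays with feeders. For each donor and construct, we will calculate the log ratio of estradiol to vehicle colonies per epithelial cell plated.

As laboratories report differing outcomes, control-construct cells will also be treated at the same density with 200,000 feeders. An elevated baseline with a diminished ratio will be read as masking. PGR, GREB1, H19 and ESR1 will form an exploratory 24-hour responsiveness panel in control-construct cells, and flat PGR and TFF1 will not suffice for exclusion. We will decide whether H19 contributes from the paired difference in feeder-free log ratios between constructs.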